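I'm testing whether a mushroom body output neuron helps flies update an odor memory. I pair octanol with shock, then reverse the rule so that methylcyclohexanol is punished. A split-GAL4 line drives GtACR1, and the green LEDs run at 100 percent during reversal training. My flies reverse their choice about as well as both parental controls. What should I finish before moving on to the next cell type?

Turn the LEDs down before you leave this neuron. In this circuit, a silencing phenotype can be present at low intensity and missing at the brightest, so even a tight null leaves your question open. That is documented for very few cell types, and full intensity works for others, so test yours directly.

First, run reversal at 1, 5, 20 and 100 percent, including both parental lines every time. Green light can influence flies on its own, so bright-light controls cannot stand in for dim-light ones. Illuminate only during reversal, keep pulse settings identical, and measure irradiance inside the chamber.

Next, calculate experimental minus control reversal scores at each intensity, with confidence intervals and a multiple-comparison correction. Use the genotype-by-intensity interaction to judge whether the effects differ. Make sure the flies walk well enough to choose.

Finally, repeat any effective intensity with fresh crosses, going lower still if only 1 percent works. Report the entire series. Call the neuron unnecessary only if every effect is negligible and you have confirmed that it is inhibited.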